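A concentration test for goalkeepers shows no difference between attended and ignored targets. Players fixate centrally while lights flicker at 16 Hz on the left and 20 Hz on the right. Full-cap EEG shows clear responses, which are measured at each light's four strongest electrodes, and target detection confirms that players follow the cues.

The chosen electrodes may be missing the effect. Responses usually peak contralaterally, but attention can alter them ipsilaterally, and pooling conditions during selection does not help. Compute each player's attended-minus-unattended map per light over all electrodes. Threshold paired t-values at p < .05 and sum same-sign neighbours into clusters. Randomly sign-flip players' whole maps at least 1,000 times, and compare observed absolute sums with the 95th percentile of the largest absolute permuted sums, correcting for both lights. An ipsilateral effect is not guaranteed, so inspect both hemispheres.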